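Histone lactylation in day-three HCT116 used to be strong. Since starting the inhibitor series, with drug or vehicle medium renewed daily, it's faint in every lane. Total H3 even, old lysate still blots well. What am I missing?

Most likely, the daily medium changes are removing the lactate that drove your signal. HCT116 are highly glycolytic, so three days in the same medium builds up plenty. The faint vehicle lanes fit this, and your old lysate shows that detection still works.

Run these side by side, measuring lactate in the spent medium if you can:

1. Leave untreated cells unfed for three days, which should restore the original band.
2. Leave cells unfed with vehicle, to check for a solvent effect.
3. Renew vehicle medium daily, which should stay faint.
4. Renew it daily, adding 20 mM sodium L-lactate for the last 24 hours, which should rescue the signal.

If that's the pattern, dose from concentrated stock without changing the medium. If the inhibitor needs daily replacement, include a fixed 10 to 20 mM lactate in every condition, with a matched NaCl control. Avoid supplementing if your drugs target lactate production, since it could mask their effect.

If even the unfed cells are faint, check that harvest density and medium glucose match the old experiments (McCoy's has less glucose than high-glucose DMEM). Then try lysing directly in hot SDS buffer to limit loss of the mark during extraction.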